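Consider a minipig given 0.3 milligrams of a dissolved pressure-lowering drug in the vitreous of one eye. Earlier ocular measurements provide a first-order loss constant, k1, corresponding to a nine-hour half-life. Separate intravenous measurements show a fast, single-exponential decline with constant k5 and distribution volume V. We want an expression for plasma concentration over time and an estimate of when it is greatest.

Ocular measurements establish only dA/dt = −k1·A. If departing drug crosses an intermediate pool B, mass balance gives dB/dt = k1·A − k2·B and dC/dt = k2·B − k5·C, with plasma concentration C/V.

Very large k2 recovers direct transfer and the early peak some drugs show. When k2 = k1, however, Tmax ≈ 1/k1 + 1/k5, exceeding 13 hours despite rapid clearance.

Neither case holds universally, and evidence is mixed. Therefore simulate both, sample closely from the first hour through 27 hours with a tail to 54, and fit k2 to those concentrations with k1 and k5 fixed.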